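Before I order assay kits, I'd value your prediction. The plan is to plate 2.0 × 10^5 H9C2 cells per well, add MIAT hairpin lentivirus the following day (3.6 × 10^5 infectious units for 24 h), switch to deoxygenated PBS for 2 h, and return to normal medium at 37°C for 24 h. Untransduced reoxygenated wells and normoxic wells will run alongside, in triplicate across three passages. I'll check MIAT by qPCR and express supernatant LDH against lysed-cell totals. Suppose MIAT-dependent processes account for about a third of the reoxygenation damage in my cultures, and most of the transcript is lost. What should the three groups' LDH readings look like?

Following a cell through this, I see it first meeting roughly one or two infectious units, allowing for overnight growth. Could the virus or hairpin itself stress or precondition it? To cancel or mimic the MIAT effect, that would have to shift injury by roughly a quarter, which seems unlikely at such a mild dose. A scrambled hairpin would firm up the attribution, but I wouldn't expect it to change the prediction.

The cell spends much of the next day integrating the vector and starting to make hairpin, so knockdown may still be deepening when oxygen returns. I take your assumed loss of most transcript as given, but would sample for qPCR at the PBS switch, since a final sample could overstate the depletion present during injury.

In PBS, the cell loses glucose, serum and oxygen, and its ATP falls. Fresh medium then brings oxidative stress, with membranes failing over the following hours. LDH released earlier leaves with the PBS, but the final medium captures the reoxygenation damage you care about. Heavy detachment could distort that, so I would use PBS with calcium and magnesium and exchange it gently.

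I expect normoxic wells to be lowest, untransduced reoxygenated wells highest, and knockdown wells in between, closer to the injured group. Removing most of a one-third contribution should cut the excess over normoxia by roughly 20 to 30%. For illustration, after subtracting the medium blank, if normoxic release is 10% of total and injured release is 40%, knockdown should give about 31 to 34%, with 30% the limit for complete silencing.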